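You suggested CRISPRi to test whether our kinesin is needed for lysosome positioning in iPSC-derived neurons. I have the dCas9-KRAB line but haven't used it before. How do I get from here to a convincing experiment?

I'd knock the kinesin down with two independent guides, measure lysosome distribution, and rescue with its cDNA. First confirm that your dCas9-KRAB works in differentiated neurons using a validated control guide, since it can silence. If it is inducible or degron-controlled, add the appropriate drug.

Pick three to five guides from an established library such as Dolcetto, targeting just downstream of the transcription start site used in neurons, plus two non-targeting controls. Clone them into a lentiviral vector with a fluorescent marker, transduce iPSCs at an MOI around 0.3, select and differentiate. Keep the best two, aiming for at least 80% knockdown by qPCR, confirmed by western blot. If differentiation suffers, transduce young neurons instead and allow about two weeks for protein loss.

At two to three weeks, stain for LAMP1, MAP2 and an axonal marker, and measure lysosome density in the soma, dendrites and distal axon. Add LysoTracker movies at one to two frames per second for transport, with mitochondria as a specificity control. Mixing labeled neurons sparsely with unlabeled ones makes axons much easier to trace.

Analyze blind across at least three differentiations, treating each as a replicate. Rescue at modest expression, with a motor-dead version alongside. The cDNA normally needs no recoding because the guides target the endogenous promoter. If good knockdown does nothing, check for compensating paralogs.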